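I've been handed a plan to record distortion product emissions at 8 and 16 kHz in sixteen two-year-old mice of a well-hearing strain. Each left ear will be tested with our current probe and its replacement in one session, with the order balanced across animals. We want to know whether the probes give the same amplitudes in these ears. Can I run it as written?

Drift under anaesthesia would be the usual objection, but the balanced order stops it favouring either probe.

I do notice an output that can stay high while its source declines, much as a weakened bacterial kinase can still drive its reporter fully. These mice could emit like youngsters with most of their apical outer hair cells missing, possibly because the survivors suffice. That would mislead anyone inferring cell survival.

But I'm asking only whether two instruments agree about a sound. Whatever cells an ear has lost, it has lost them for both probes, so the answer stands.

I'll run it unchanged, calibrate each probe as usual, and report the mean paired difference and limits of agreement at each frequency.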